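Anyone who works with fat cells expects them to float. Yet those grown from mouse marrow stromal cells can sink in a gentle spin, probably because they look full of lipid before they hold enough to be buoyant. Skimming the surface and discarding the pellet then throws away the harvest.

A microscopist likewise expects a sample grid to show what was in the tube. But the large bundles that the protein vimentin forms with zinc scarcely appear on electron microscope grids, probably because they stick poorly or wash off. Successful assembly looks like failure.

In both cases, collection relies on a property that some of the wanted material seems to lack.

**Exercise**

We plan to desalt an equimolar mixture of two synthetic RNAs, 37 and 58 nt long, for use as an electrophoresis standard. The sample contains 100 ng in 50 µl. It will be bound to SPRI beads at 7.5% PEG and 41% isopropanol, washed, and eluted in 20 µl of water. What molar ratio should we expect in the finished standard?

**Solution**

Only molecules that attach will reach the final tube. When members of a mixture differ in their readiness to be collected, the total falls and the proportions shift. The beads are our skimmed surface or grid, and the supernatant is the fraction nobody examines. Here the deciding property is length, so the standard will probably be deficient in the shorter RNA, and samples measured against that band would read high.

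The size of the effect has to come from calibration. For single-stranded DNA, half recovery takes about 39% isopropanol at 58 nt but 48% at 37 nt. At 41%, recoveries are about 80% and 11%, leaving roughly one short strand for every seven long ones. For RNA, treat that ratio as a provisional guess.

Test each RNA alone at 38%, 41% and 44%, comparing input and eluate by fluorometry. To retain both, try 51%, using 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol, and test three points either side. Then run the cleaned mixture beside the untreated one before calling it equimolar.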